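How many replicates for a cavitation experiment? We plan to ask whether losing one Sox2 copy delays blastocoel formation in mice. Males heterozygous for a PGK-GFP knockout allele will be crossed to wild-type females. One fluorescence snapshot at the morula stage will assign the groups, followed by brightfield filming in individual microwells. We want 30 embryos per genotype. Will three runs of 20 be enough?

Best answer: People usually worry about GFP inherited in the egg, but your mothers have none to deposit. What affects your numbers is that group membership comes from one early look at a marker housed in a late gene. Embedded markers can wait for their host to become strongly active, perhaps because they share its chromatin or enhancers. Until then, darkness says little about genotype.

Your sum assumes 30 green embryos out of 60. You are more likely to get almost none, plus a "wild-type" group that is half carriers. Extra runs would just repeat the misclassification.

Despite the constitutive label, PGK reporter onset can track the host's strong zygotic expression, so a morula snapshot that suits Pou5f1, visible from around eight cells, is too early for Sox2, visible only in blastocysts. Keep the microwells, film everything, and move the snapshot to about E4.5, assigning genotypes retrospectively. Genotype the first run to confirm detection, and always genotype delayed embryos, which may not have reached onset. Sixty embryos then give 30 per group only on average, so schedule a fourth run for chance and losses.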